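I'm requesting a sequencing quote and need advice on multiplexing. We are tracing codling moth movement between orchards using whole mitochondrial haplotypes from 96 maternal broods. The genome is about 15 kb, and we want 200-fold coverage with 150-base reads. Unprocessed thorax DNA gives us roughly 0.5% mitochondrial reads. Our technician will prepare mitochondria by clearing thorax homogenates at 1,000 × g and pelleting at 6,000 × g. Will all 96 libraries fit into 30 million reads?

They could, provided your technician collects a different fraction. Each brood needs 15,000 × 200/150 = 20,000 mitochondrial reads, so the pool must be at least 6.4% mitochondrial. The planned pellet is unlikely to beat your existing 0.5%, because it catches the considerable nuclear DNA that low-speed clearing misses in moth thorax. At that rate, only seven libraries fit.

Have the technician draw off the 6,000 × g supernatant and pellet it at 13,000 × g for extraction, allowing 10 minutes at 4 °C for every spin.

The best middle speed is not established across moths. Before processing the broods, run portions of one cleared homogenate at 2,000, 4,000, 6,000 and 8,000 × g, finishing each at 13,000 × g. Measure mitochondrial against single-copy nuclear DNA by qPCR in both pellets and the original homogenate. Use the setting with the cleanest final pellet and a workable yield.

Finally, measure the mitochondrial read fraction f in a few pilot libraries. Your capacity is 30,000,000 × f/20,000 libraries. Leave a margin for duplicates and uneven pooling.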